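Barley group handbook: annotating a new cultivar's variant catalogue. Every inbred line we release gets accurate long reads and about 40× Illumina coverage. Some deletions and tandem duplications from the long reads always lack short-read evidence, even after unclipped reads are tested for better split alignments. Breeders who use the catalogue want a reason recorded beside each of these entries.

1. Assemble each allele from its own long reads, with 2 kb flanks, using variants at least 4 kb apart. Demand one event of the right size, three or more closely matching spanning reads, and no leftover variants, because consensus mistakes imitate both novelty and bad sequencing.
2. Align every read-length window crossing a breakpoint to the local reference, with and without just that variant. The share favouring the edited version measures distinctiveness. Below 0.3 is low, and 0.5 upward is high.
3. Map real short reads to the allele and count flawless breakpoint crossings. Never skip this, since a distinctive junction may barely have been read correctly. Ordinary depth includes noisy reads and other repeat copies.
4. Compare counts with supported homozygous variants, since our lines are inbred.
5. Record low distinctiveness as uninformative and scarce flawless reads as probable poor sequencing, allowing both. If neither applies, inspect alignment and caller thresholds. Summarise deletions and duplications separately.
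6. Given an accurate assembly, simulate matching reads. Poorly sequenced, distinctive junctions should gain support.

Do not default to "identical repeats". Roughly three quarters of unsupported human duplications have distinguishable junctions. Barley's share may differ, and these steps will measure it.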